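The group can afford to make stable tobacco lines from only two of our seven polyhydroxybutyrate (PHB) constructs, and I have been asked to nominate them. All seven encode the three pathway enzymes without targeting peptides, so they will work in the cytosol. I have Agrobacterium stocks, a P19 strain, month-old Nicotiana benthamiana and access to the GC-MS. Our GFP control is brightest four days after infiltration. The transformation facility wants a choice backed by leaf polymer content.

Most people would start by sampling on day 4, when GFP is brightest and before PHB could hurt the leaf. But cytosolic polymer builds slowly, even as expression fades, and can be undetectable at days 3–5. I could end up choosing two constructs from seven blanks. The nomination needs a second infiltration on day 5 and a harvest on day 13.

On day 0, I will bring the pathway and P19 strains to the same OD600, 0.5, mix them equally and infiltrate marked areas of mature leaves. I want about ten biological replicates per construct, plus pathway-free controls. On day 5, every marked area, controls included, gets the identical mixture from fresh cultures. On day 13, I will note damage, then weigh and freeze about 100 mg per sample.

The ground tissue gets one methanol wash and two ethanol washes, each for an hour at 55°C. I then heat it for four hours at 100°C with 0.5 mL chloroform, 1.7 mL ethanol, 0.2 mL hydrochloric acid and methyl 3-hydroxyvalerate as internal standard. After adding 4 mL of 0.9 M sodium chloride, I silylate some of the lower phase. On the GC-MS, I follow m/z 189 for the PHB derivative and 203 for the standard, calibrate their ratio against pure PHB and divide by tissue mass.

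I will rank only if our reference construct exceeds both the controls and the quantification limit. A blank day-13 immunoblot will disqualify nothing, since polymer can remain after the enzymes have become undetectable. A high yield may reflect enzyme stability as well as catalysis.

This timing is workable but not a proven optimum, and it is unclear how much the second dose adds beyond the wait. I will keep both unless a pilot shows that I can measure polymer with less.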